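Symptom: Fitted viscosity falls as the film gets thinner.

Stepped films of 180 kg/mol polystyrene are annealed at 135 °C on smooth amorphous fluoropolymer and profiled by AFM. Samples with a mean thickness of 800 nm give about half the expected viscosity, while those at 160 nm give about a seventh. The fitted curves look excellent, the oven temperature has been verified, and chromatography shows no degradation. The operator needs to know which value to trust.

A no-slip fit returns roughly the true viscosity divided by 1 + 3b/h₀, where b is the slip length and h₀ is the base plus half the step. Trust neither value. For this pairing, b saturates around 300–350 nm once chains exceed about 100 kg/mol, its scale being monomer size times monomers per entanglement. Slow flow does not reduce it to the tens of nanometres typical of short chains. Inserting 325 nm gives factors near two and seven, matching the symptom. Obtain viscosity from identical films annealed alongside on bare silicon, then fit only b and confirm that both thicknesses agree.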